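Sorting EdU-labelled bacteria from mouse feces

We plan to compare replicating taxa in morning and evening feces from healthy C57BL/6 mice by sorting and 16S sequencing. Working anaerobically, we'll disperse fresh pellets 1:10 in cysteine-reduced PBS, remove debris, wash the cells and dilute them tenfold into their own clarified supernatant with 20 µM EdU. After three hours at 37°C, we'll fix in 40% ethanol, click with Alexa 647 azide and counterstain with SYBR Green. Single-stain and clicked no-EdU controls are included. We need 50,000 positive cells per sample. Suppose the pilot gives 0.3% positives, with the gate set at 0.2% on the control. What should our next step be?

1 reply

With 0.3% in the sample and 0.2% in the control, your net signal is about 0.1%, so roughly two of every three sorted events would be background. Collecting 50,000 means screening about 17 million events, an hour at 5,000 per second. Sorter time is manageable, but the 16S profile would mostly describe whatever sticks to dye or autofluoresces.

Could EdU be running short? Feces hold around 10^11 cells per gram, so your two dilutions leave about 10^9 per mL. At 20 µM, that gives ten million EdU molecules per cell, against roughly two million thymines per genome. Even partial substitution should be visible, so the starting dose is reasonable. Some taxa lack uptake or thymidine kinase, and ethanol won't permeabilize everything equally, but those gaps seem unlikely to hide 99.9% of a diverse, growing community.

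The food supply is less convincing. Those cells amount to roughly 0.2 mg of dry mass per mL, and doubling that by fermentation takes on the order of 1 mg of sugar per mL. Your medium is a tenfold dilution of material already stripped by the host and its microbes, and you have removed the fibre particles that were still feeding them. It could easily supply only a small fraction of that demand. Starved cells may finish ongoing replication rounds, but they start few new ones, and some will finish during the washes, before EdU arrives.

I would hold off sorting and run one split pilot, comparing your current supernatant with the same supernatant supplemented with pre-reduced, low-thymidine nutrients, each with its clicked no-EdU control. Include a growing culture known to incorporate EdU, so a failed click cannot masquerade as starvation. I think feeding is more likely than not to help, and I'd sort once positives exceed background about tenfold. Keep the fed incubation as short as the signal allows, because nutrients risk favouring fast responders and blurring the difference between morning and evening.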